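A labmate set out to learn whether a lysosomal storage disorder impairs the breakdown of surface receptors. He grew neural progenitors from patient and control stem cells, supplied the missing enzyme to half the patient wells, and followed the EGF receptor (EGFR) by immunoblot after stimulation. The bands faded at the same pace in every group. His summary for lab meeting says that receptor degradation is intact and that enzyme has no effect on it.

Repeat the comparison in differentiated neurons, and pair EGFR with a receptor that enters by another route. A useful partner is the coxsackievirus and adenovirus receptor (CAR), whose uptake depends on lipid rafts. Diseased neurons can retain CAR while clearing EGFR, and enzyme can correct that failure. Progenitors may clear both, so his design could hide the defect and its rescue however often he repeated it.

He should keep all three groups. In separate wells, he can bind EGF or the CAR ligand, recombinant canine adenovirus type 2 fiber knob, at 200 ng/mL for 15 minutes at 4°C. He should then chase in ligand-free medium at 37°C, sampling over 24 hours for EGFR and 2 hours for CAR, and adjust until control neurons show obvious loss. Each receptor-to-actin ratio is then expressed as a percentage of baseline.

Persistence of just one receptor indicates a cargo-selective endolysosomal defect. Support for this pattern is limited, and his disease may differ. For now, his summary should claim only that progenitors degrade EGFR normally.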